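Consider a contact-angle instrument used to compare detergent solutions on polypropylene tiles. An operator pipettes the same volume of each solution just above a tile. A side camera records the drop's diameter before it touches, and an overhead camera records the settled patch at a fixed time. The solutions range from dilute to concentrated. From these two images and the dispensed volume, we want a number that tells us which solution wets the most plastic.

Liquid volume V defines a diameter Dₗ = (6V/π)^(1/3). Pipetting detergent can trap bubbles, and a drop with air fraction φ occupies V/(1 − φ). The camera therefore sees D₀ = Dₗ/(1 − φ)^(1/3).

For patch diameter D, the usual spreading ratio becomes

D/D₀ = (D/Dₗ)(1 − φ)^(1/3).

Thus a half-air drop scores about a fifth too low. If stronger solutions trap more air, their ratios can fall while their patches grow. Check your frames, since evidence for that trend is limited.

To eliminate φ from the denominator, rank by measured area A at equal V, normalising if necessary as √(4A/π)/Dₗ.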